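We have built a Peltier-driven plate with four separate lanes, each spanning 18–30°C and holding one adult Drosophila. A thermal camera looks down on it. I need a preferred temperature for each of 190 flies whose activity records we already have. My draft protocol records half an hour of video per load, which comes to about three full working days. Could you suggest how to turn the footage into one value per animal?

A fly on its own reaches its preferred temperature in roughly three minutes, so one frame taken then tells you about as much as a much longer recording. You need trajectories only if movement itself interests you. Filming all day would also add error, because flies choose warmer spots as the light period advances.

Equilibrate the plate, load the lanes and capture a frame three minutes after each fly enters. Record the surface temperature at its position, remove it and recheck the gradient. Calibrate the camera against a contact probe, as metal and plastic covers can mislead it.

Work only within a fixed two-hour slot in the flies' mid-afternoon. If reloading takes two minutes, capacity is 4 × 120 ÷ (3 + 2) = 96 flies, so two afternoons will do.

The timing has been checked only narrowly, and your lanes are new. First compare 3, 10 and 20 minutes with about a dozen flies each, and wait longer only if the drift could obscure the differences you care about.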